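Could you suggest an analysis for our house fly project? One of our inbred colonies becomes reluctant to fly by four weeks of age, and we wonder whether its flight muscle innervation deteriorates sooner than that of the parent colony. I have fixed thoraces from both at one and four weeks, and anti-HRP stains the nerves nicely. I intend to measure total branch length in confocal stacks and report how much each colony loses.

Build the comparison on the share of boutons that still carry synaptic proteins. Anti-HRP shows neuronal membrane regardless of synaptic condition, and in poorly flying Drosophila mutants, branches often persist or lengthen while their synapses decay. Your inbred colony could deteriorate without losing any length.

That pattern is not established for house flies, so first confirm that antibodies to presynaptic Synapsin and postsynaptic Pak work in your species, and run a pilot to find the direction and size of the changes.

Co-stain for both with HRP, and image a matched region of one fiber to a constant depth. Pick boutons from HRP alone so that depleted ones are counted. With thresholds fixed from young parent-colony flies, calculate 100 × positive boutons / all boutons for each marker. Test the colony-by-age interaction, and compare it with flight at both ages.

Keep length as a secondary measure, tested in both directions. Faster marker loss in the inbred colony supports poor synaptic maintenance even if its branches grow, although it does not prove that transmission fails.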